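Crystallographic refinement is meant to turn diffraction data into an atomic model. The user names the metal in an enzyme, and the program estimates how fully its site is occupied. Specify zinc where the lighter manganese sits, and the fit can succeed by leaving the site partly empty.

Neutron scattering is used to measure the interface in fine mixtures of oil and water, usually assuming one blurred boundary. With sugar surfactants, convincing fits can exaggerate its area, probably because the molecules' bulky heads add a layer that the equation lacks.

In each case, agreement with the data can conceal an estimate that is compensating for a faulty description.

**Worked case**

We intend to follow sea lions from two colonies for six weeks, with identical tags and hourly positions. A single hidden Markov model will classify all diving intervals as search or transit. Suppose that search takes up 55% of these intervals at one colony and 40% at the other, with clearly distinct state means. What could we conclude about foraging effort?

The list of behaviours is supplied by the analyst, as the metal and the boundary were, so the percentages must accommodate anything it omits. In seals, broad searching around patches is partly absorbed by transit, unequally among individuals. We should suspect this in sea lions too. The colonies might search equally long, at different scales.

Concluding anything about effort therefore requires comparison with a pooled model containing focused search, broad search and transit. Fit both from about 25 random starts and map their labels. Retain the third state if it removes slow, winding stretches from transit, since BIC alone tends to favour additions. Finally, sum each animal's two search states and test whether the colonies still differ.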